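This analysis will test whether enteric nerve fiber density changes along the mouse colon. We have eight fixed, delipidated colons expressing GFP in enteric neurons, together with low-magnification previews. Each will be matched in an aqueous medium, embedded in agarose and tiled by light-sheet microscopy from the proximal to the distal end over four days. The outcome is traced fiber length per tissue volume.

The usual precaution is low laser power, but GFP also fades unilluminated, which could mimic distal fiber loss. We will therefore include 1% (w/w) EDTP (Quadrol) in the matching medium, agarose and chamber bath. This should raise brightness by roughly 40% and slow both bleaching and fading.

Because multiday protection is partial and poorly quantified, spare segments will first undergo the full schedule in supplemented, plain and pH-matched media. We will compare final divided by initial background-subtracted intensity, starting after equilibration. Before interpreting any gradient, we will rescan each colon's first tile.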